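Whatever your control does by itself gets deducted from your discovery. Test an antiviral coating against bare stainless steel, and it may appear to fail, because long wet contact with steel can itself remove most recoverable virus. You need an inert plastic surface to see what happened.

Test a protein for bursting red blood cells, and your buffer-only wells may have more background damage than the test wells, probably because protein coats and protects the cells. Subtract them and real activity vanishes. Both blanks are producing the effect under study.

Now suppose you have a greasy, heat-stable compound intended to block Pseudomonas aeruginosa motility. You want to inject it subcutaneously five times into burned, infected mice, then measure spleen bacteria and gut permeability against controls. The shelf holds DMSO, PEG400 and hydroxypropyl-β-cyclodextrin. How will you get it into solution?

You are also choosing your blank, and an active one will shrink your result. The familiar 5% DMSO/40% PEG400 would be your steel or your buffer. That much PEG400 stops Pseudomonas growing, and the mixture can reduce organ counts, inflammation and gut leakage even when given away from the burn. You might reject a sound compound.

Adding a better blank isn't enough here, since treated mice still receive the solvent, and even a perfectly matched control can't reveal benefit against disease already removed. So ask what is inactive before asking what dissolves best. Start with cyclodextrin at 10–20% w/v, and sonicate in the dry compound. Check the vehicle for slowed bacterial growth, pilot it against saline in infected mice, and accept only a shift that is small beside the expected benefit. Then carry both controls forward.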